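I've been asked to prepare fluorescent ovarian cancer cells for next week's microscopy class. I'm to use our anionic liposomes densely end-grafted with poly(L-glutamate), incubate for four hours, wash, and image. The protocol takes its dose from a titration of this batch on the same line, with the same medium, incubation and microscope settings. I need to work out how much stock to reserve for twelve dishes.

A hasty calculation could have me reserving ten times too much. I know that a dense poly(L-glutamate) graft leaves anionic liposomes with roughly a tenth of their bare cell association in at least one ovarian cancer line, and my first impulse is to compensate.

That would matter if the dose had been borrowed from bare liposomes. It would matter even more if it came from liposomes with the polymer layered over poly(L-arginine), which associate about ten times better than bare ones in that line. In either case I'd want to compare coated and bare particles on our cells before setting an amount.

But where did my dose come from? It was titrated with these very liposomes, on these cells, in this assay. Whatever the graft costs in signal is already included, and multiplying would count the loss twice.

So this is ordinary arithmetic. Stock volume equals the protocol concentration times the volume per dish times twelve, divided by the stock concentration. I'll reserve that, plus my normal pipetting allowance, and dose as written.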